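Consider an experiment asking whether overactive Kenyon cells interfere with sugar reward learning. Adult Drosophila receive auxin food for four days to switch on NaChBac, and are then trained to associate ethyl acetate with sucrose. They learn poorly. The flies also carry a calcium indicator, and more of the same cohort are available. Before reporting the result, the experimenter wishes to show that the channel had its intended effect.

Most people would begin by imaging the mushroom body lobes. By four days, however, axonal calcium can have returned to normal although spiking has nearly vanished. Instead, record from somata in vivo on the training day. Hold near −60 mV, inject one-second steps from −40 to +100 pA in 10 pA increments, and plot narrow spikes against current, excluding slow plateaus. A curve below that of auxin-fed controls lacking NaChBac means suppression. Where patching is unavailable, compare odour-evoked ΔF/F averaged over all cell bodies, without selecting responders.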